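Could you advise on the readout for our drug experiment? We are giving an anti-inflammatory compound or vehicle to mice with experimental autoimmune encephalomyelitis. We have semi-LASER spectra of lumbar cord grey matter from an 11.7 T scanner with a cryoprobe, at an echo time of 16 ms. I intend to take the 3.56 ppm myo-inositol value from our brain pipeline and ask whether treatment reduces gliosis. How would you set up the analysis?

Put glycine in your sequence-matched basis alongside myo-inositol before comparing treatments. Glycine appears to dominate that peak in lumbar grey matter, so a pipeline omitting it could misreport a glycine change as reduced gliosis.

Fit through 4.2 ppm, and believe a myo-inositol change only if its 4.06 ppm resonance follows. If its Cramér-Rao bounds mostly exceed 15%, declare that change undetermined. The assignment rests on sparse evidence, so check that dropping glycine worsens your fit. To learn whether the drug reduces gliosis, stain the cords for astrocytes and microglia.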